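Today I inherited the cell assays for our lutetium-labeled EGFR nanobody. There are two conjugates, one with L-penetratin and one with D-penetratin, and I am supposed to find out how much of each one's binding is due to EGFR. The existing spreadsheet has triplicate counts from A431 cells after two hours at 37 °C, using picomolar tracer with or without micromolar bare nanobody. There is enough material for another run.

My instinct is to take whatever the bare nanobody removes as a floor for EGFR binding. But that requires it to leave everything else alone, and with penetratin attached it may displace nonspecific binding too. Incomplete competition would push the other way, so I have no bound at all.

Would negative cells with tracer alone settle it? No, because I need to know how much of their binding disappears on blocking. I need an EGFR knockout both ways, beside A431, at matched cell amounts, concentrations, time and temperature.

Each stereoisomer gets all four conditions. So does the unmodified tracer, which should block almost fully and barely touch the knockout. I will separate surface and internalized counts with cold acid and normalize to added activity.

Then I will take (A431 total − blocked) − (knockout total − blocked), carrying all four errors. If blocked A431 stays above blocked knockout, I will titrate the blocker on both and mark the answer approximate. The formula is unvalidated, so I will show the four underlying values too.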